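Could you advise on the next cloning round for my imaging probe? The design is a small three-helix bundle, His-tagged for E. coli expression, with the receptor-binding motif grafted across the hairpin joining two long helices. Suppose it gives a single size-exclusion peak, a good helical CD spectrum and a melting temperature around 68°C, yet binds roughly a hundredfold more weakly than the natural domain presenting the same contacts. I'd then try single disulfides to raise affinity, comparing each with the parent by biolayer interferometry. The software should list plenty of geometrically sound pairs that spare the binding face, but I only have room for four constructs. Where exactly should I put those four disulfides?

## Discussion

A disulfide should improve affinity if the motif sits on the intended hairpin but spends too little time in its binding shape. So I first need to ask whether these data show that the hairpin exists.

Gross unfolding is unlikely given the CD spectrum and a melting temperature of 68°C, and a single size-exclusion peak argues against heterogeneous aggregation. A terminal His tag seems a poor explanation for a hundredfold loss. But one peak establishes only one apparent size. Two long helices joined by a grafted, possibly strained turn can open into a continuous helix and pack against a second chain. That domain-swapped dimer would keep nearly all the designed core contacts, look helical, melt cooperatively and elute cleanly. The main casualty would be the turn, which is exactly where the binding motif lies.

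Would the disulfide screen expose this? Probably not, because pairs designed within one chain could form equally well between swapped chains, locking in the wrong structure. Interferometry would just show four disappointing variants, perhaps confused by avidity. Elution volume is also ambiguous for a small, elongated protein.

I think swapping is a substantial risk, though far from proven, so I would measure the parent's absolute mass by SEC-MALS before ordering anything. If it is dimeric, I would spend the four constructs on redesigning the turn and its flanking residues to favour closure.

If it is monomeric, local flexibility becomes the better explanation, and I would put all four disulfides between the two helices carrying the motif, on the side away from the receptor. I would choose the closest sound pair to the turn, then pairs about one and two helical turns farther down, and one near the open end to limit splaying. Residue numbers require the model. I would compare affinities only for variants that run as monomers on a nonreducing gel.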